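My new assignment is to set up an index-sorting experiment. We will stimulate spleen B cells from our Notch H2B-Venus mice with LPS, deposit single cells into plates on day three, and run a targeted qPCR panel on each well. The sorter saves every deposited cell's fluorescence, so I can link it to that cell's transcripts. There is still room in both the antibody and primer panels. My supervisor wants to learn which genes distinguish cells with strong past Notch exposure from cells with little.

Most people would rank the wells by Venus, perhaps adjust for divisions, and contrast the top with the bottom. If I do that, I may simply rediscover the plasma cell program and attribute it to weak Notch exposure. Even after the same number of divisions, more differentiated cells are likelier to be dim. I need to build that into the design.

First, I will look at each subset before stimulation. For two-peaked histograms, I will cut at the trough and record the percentage below it and the median of the upper peak. Around half of the marginal zone cells should be dim already, despite plenty of Hes1. That half also has more Ki-67, Irf4 and Blimp1, so my likeliest responders may look unsignaled from the outset.

Second, I will add a far-red division dye and plot Venus against it. I expect general fading with a small persistently bright group.

Third, and most important, I will record CD138 for every cell. Within each dye peak, I will check whether the Venus-low share climbs across CD138 bins. Gene comparisons will stay within one peak and one bin.

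Fourth, Hes1, Dtx1 and Notch2 go on the primer panel. Targets persisting in dim cells would undermine an "unsignaled" label without proving current signaling, since other pathways can drive them. If receptor and targets drop together, shutdown is probably real, though earlier exposure remains unknown.

Fifth, I will grow bright and dim starting cells apart. With autofluorescence subtracted, a starting value F0 should become F0/2^n after n divisions if dilution is all that happens. Less points to extra removal, and more points to new protein. Generations predicted to sink into background cannot be used.

That last control is only a proposal, and the pattern rests on correlations in a single mouse line. I will measure its size in a pilot before filling plates.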